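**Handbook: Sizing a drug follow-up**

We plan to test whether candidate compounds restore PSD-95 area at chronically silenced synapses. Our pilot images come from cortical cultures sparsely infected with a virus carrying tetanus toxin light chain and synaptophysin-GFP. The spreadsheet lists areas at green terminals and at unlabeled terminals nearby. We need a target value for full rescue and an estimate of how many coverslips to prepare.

1. Do not take the target from unlabeled neighbors. Toxin can cleave VAMP2 where GFP is invisible, so even strictly gated controls may be silent. If a fraction f is silent, the apparent deficit shrinks by a factor of about (1 − f). If f were one half, you would mistake half rescue for full rescue and budget roughly four times too many coverslips.
2. Repeat the pilot in sister cultures infected on one day with toxin or reporter-only virus, because the latter supplies a toxin-free baseline.
3. Measure only clear GFP-positive contacts in both arms, so that both share the virus's cell preferences. Use GFP-negative receiving cells to limit postsynaptic toxin.
4. Keep labeling equally sparse and compare overall activity, since network differences could also shift PSD-95.
5. Define full rescue as the reporter-only mean. Calculate power for the share of that deficit you hope to reverse, using variation between coverslips within preparations, because coverslips receive the treatment. If no convincing deficit remains, reconsider the drug test.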